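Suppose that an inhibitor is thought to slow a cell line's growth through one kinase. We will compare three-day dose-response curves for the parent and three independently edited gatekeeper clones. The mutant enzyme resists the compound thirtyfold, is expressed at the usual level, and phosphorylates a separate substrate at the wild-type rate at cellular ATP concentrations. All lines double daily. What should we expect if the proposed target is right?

An accidental change in an edited clone is the usual worry, but three independent clones are unlikely to share one.

A subtler issue is that we alter one component and observe only the final outcome, which another process might sustain. Activated dendritic cells given galactose, for example, lose much of their glycolysis but keep their energy supply by respiring more. Likewise, cells with a weakened gatekeeper enzyme can grow normally, probably by leaning on another kinase, and if the drug hits that kinase too, resistance can disappear.

That requires a shortfall to make up. Here the enzyme is normal in both amount and substrate phosphorylation, so there is none. Run the curves as planned and divide each clone's EC50 by the parent's. Expect a ratio clearly above one, though not necessarily thirty.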